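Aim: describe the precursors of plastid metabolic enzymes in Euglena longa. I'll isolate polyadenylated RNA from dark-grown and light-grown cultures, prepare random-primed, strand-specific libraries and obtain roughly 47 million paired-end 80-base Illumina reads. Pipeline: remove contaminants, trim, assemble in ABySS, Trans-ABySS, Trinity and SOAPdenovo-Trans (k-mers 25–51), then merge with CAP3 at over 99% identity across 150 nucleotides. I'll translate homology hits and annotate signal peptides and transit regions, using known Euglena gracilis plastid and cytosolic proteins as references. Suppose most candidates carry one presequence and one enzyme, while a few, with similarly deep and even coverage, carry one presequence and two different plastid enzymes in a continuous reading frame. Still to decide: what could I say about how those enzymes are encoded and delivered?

Let's follow the RNA and ask what could join two enzymes artificially. Poly(A) selection and fragmentation can lose ends but don't join them. Reverse transcriptase and PCR can switch templates, but those sporadic products should give thinly supported junctions, often out of frame.

Assembly deserves more thought, because short k-mers can bridge repeats and CAP3 can preserve an earlier misjoin. Euglena transcripts share a spliced leader, but a join there would leave recognisable leader sequence, and it is far shorter than our 150-nucleotide overlap. A false fusion would have to preserve the frame, omit the second presequence and maintain deep, even coverage. That combination is unlikely, and we can confirm each junction with spanning read pairs already in hand.

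We should also separate translation from the mature product, since Euglena cleaves some plastid polyproteins after import. RNA cannot tell us whether that happens here.

So we can say that most enzymes are encoded as individual precursors, while a few are encoded as translational fusions, with one presequence predicted to deliver both enzymes through the secretory pathway into the plastid. Whether they remain joined or are cleaved there would require immunoblotting or proteomics.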